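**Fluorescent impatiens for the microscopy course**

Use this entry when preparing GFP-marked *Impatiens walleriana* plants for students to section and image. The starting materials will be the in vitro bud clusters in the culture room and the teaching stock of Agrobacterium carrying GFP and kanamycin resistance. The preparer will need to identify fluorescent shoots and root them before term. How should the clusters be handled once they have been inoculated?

Co-cultivate the clusters for six days before selection.

1. Drain them and place them on barely damp, agar-free filter paper (40 µL of inoculation medium per 100 mm dish) at 24°C in darkness. These conditions make a long co-culture workable.
2. Wait the full period, watching for drying and overgrowth. One or two days gives no GFP and looks like a failed method, whereas six or seven gives expression in roughly 30% of clusters.
3. On day six, transfer them to shoot induction medium with 250 mg/L carbenicillin to suppress bacteria and 50 mg/L kanamycin to select shoots.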